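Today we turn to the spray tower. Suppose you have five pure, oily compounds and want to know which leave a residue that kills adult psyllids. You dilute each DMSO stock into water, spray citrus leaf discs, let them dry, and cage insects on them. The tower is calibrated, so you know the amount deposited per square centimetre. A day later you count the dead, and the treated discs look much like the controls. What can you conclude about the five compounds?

Mortality on a residue reflects both how toxic a compound is and how much gets into the insect. Calibrating the tower tells you only what landed. Without surfactant, a potent lipophilic compound can look inert, probably because it spreads and penetrates poorly on waxy surfaces. The error can be tenfold or much more.

So before you spray a heavier deposit, repeat the run with 0.01% Tween-80 in the water. Put it in every dose and the control, and hold DMSO at about 0.1% throughout. Dry the discs and confine the insects to the treated surface. Count intoxicated and dead insects separately at 24, 48 and 72 hours, since killing may take two days. Control deaths should stay under 10%.

The evidence for this comes from few compounds, and 0.01% may not be the best level. Check it by spraying matched doses with and without Tween, each with its own control. If activity appears only with Tween, your formulation was the limit. If neither works, then try other adjuvants or higher doses.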